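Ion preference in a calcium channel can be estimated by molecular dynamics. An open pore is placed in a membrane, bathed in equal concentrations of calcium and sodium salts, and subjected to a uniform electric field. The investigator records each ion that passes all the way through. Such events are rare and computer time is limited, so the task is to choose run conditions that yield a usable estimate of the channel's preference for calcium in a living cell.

Keep the effective voltage at about 100 mV or less, and gather events through longer runs and replicates. Calculate it as V = fELz, where f is the charge-scaling factor, E the input field and Lz the box height. Predict or compare crossing ratios only at matched V.

A stronger field is a poor shortcut because selectivity depends on resident calcium ions blocking sodium, which conducts faster when alone. That block can fail under strong driving. In a charge-scaled CaV1 model, expect tens of calcium ions per sodium near 100 mV but little preference at 200 mV. A linear current–voltage curve in a single salt cannot reveal this loss.

At each voltage, compare sodium conductance and filter occupancy with and without calcium. Budget tens of microseconds, give confidence intervals for the counts, and report high-voltage ratios separately.

The evidence covers few models and voltages, so check the threshold in a new system by repeating the mixture at a lower field. The simulated collapse does not establish that real channels behave the same way.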